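Identical conditions can make an unfair contest. When the things being compared work best in different ranges, any single setting favours the one that happens to be most at home there.

Cultured fat cells offer an example. After adapting to 31°C, they can reach a higher peak respiration than unadapted cells, provided that both are assayed cool. At the standard 37°C, the gap can close. Why is unresolved, but an observer using only that temperature would miss a real gain in capacity.

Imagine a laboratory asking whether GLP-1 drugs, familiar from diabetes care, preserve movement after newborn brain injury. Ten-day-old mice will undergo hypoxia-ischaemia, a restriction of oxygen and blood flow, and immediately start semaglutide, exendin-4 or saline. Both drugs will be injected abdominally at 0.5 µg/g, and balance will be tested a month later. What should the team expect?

One dose is serving two different molecules, as one temperature served two kinds of cell, and it may conceal what either can do. Here the likely loser is semaglutide, through a side effect that is rare in adults. In injured pups, this dose can lower blood sugar within 30 minutes, keep it low for a day or more, and increase deaths. Exendin-4 does not. The shortage probably offsets protection of the brain, so the team may well see no improvement in balance and dismiss semaglutide prematurely.

Unlike the cells, the pups may need supportive care as well as a different setting. The team should check blood glucose in injured animals before treatment and 30 minutes, 2 hours and 24 hours afterwards. It should also test one 0.25 µg/g injection of semaglutide with oral glucose, beginning at 2 mg/g and adjusting to repeat readings.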